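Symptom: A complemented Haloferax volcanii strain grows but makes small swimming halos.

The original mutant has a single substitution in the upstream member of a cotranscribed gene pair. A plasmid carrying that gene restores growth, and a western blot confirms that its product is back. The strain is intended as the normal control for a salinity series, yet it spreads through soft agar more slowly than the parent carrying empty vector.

Proteins made from one RNA can both be depleted by a mutation in either coding region. Your blot examined only one, and growth may tolerate a shortage that swimming cannot.

Complement with the entire pair, keeping both genes functional and their junction unchanged. Probe the downstream protein in replicate cultures of the parent, mutant and both complemented strains, expressing each loading-corrected signal as a fraction of the parent's. This cause is only a possibility until the pair restores what the single gene leaves low. Adopt the new control once its halos match the parent's.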